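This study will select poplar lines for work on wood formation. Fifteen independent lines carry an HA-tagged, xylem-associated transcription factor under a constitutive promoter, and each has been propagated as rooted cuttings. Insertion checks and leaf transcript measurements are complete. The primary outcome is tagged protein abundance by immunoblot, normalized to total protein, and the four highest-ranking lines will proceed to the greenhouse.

We will sample developing xylem, where the native gene is most active, because leaves may degrade the factor even while transcribing it abundantly. Since this is untested for our protein, a preliminary blot will compare xylem and leaves against untransformed controls. Ranking will use equally aged samples of the tissue giving reliable detection. Absent leaf signal will not be an exclusion criterion. It will prompt treatment of living leaf protoplasts with 50 µM MG132 or DMSO for zero, two and four hours, with inhibitor-specific bands interpreted as suggesting proteasomal turnover.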